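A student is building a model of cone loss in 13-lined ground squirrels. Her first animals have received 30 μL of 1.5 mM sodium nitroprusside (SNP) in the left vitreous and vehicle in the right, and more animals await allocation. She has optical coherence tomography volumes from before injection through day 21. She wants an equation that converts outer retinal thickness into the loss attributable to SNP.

The vehicle eyes belong to animals given 1.5 mM SNP, a concentration at which the opposite retina can also degenerate. The equation must allow for that.

Let g be the fraction of starting thickness lost through injection and time. Let SNP add a loss d on the left and f on the right. With baselines L₀ and R₀, the later measurements are

L = L₀(1 − g − d) and R = R₀(1 − g − f).

Even with equal baselines and g = 0, comparing sides gives 1 − L/R = (d − f)/(1 − f). If d were 0.40 and f were 0.25, she would report 20%, half the true loss.

Referring each eye to its own baseline gives

1 − L/L₀ = g + d and 1 − R/R₀ = g + f.

Subtracting these leaves d − f, which still falls short. With three unknowns and two equations, she needs an independent measurement of g. Animals that receive no SNP provide it, and the procedure follows.

1. Randomize the remaining squirrels between the present treatment and vehicle in both eyes, balancing age and season and allowing for nonresponders.
2. Image both sides at baseline and on days 1, 3, 7, 14, and 21. Use day 14 or later for thinning, since earlier thickness is distorted.
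3. Calculate baseline-relative loss over several registered locations, since damage is uneven.
4. Average within each control animal, then across controls, to estimate g.
5. Subtract g from the treated animals' mean left-eye loss to obtain d, and from their mean right-eye loss to obtain f. Base uncertainty on the number of animals.
6. Grade outer bands and lesion extent masked, and report affected-eye counts for both sides.

Little evidence exists on the size or cause of f, so she must estimate it from her own animals.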